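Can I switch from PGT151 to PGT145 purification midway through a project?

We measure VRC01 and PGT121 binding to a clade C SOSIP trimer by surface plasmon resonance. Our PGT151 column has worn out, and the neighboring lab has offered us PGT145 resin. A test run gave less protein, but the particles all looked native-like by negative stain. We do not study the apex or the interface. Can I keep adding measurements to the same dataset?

Keep the data separate for now. PGT145 can select differently glycosylated trimers that look native yet bind less VRC01 and PGT121, although it targets neither site. That direction may not hold for every genotype.

Run one harvest in parallel over PGT145, fresh PGT151 and 2G12 columns, followed by identical size exclusion. Test all major epitope clusters at equal trimer capture, without normalizing to any antibody. Compare binding levels, since off-rates can look alike while levels differ. Switch only if CD4-site and V3-glycan binding hold up.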